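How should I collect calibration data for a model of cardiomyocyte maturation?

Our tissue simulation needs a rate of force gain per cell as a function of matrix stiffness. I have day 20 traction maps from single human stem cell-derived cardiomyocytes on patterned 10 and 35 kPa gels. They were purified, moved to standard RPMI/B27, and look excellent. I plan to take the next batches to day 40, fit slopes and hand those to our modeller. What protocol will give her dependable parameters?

The usual approach is to restore glucose after purification and fit whatever follows, but those slopes can include deterioration caused by the medium. Glucose-fed cells start out larger and stronger, then tend to lose force and die earlier, most noticeably on stiff gels. Your simulation would assign all of that to mechanics, and good day 20 maps cannot rule it out.

Use the purification medium for the entire experiment. It can sustain isolated cells through day 40, possibly because it favours oxidative metabolism.

1. Starting near day 12, select for about four days in glucose-free RPMI 1640 supplemented with glutamine, insulin-containing B27 and 4 mm sodium DL-lactate (4 millimoles per litre).
2. Carry on with that formulation, skipping any recovery in glucose.
3. Seed the gels near day 17 in the same medium plus 5 µM Y-27632 and 5% KnockOut Serum Replacement. Withdraw both after 24 hours.
4. Replace the medium every second day until day 40.
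5. Set the starting count to the required final count divided by expected retention. Allow roughly threefold excess on soft gels, and pilot the larger excess needed on stiff ones.
6. Store coordinates and record the same cells on days 20, 30 and 40 at 1 Hz. Confirm that they follow the stimulus, since cells on stiff gels often beat faster.
7. Divide each cell's force by its own day 20 value. Summarise with geometric means, as forces are roughly lognormal, and report retention, because losing weak cells can resemble maturation.

Then fit log force ratio against time, and tell your modeller which medium the rates apply to.

The support for this is narrow and other labs report mixed outcomes, so compare both media at each stiffness for the full period before fixing parameters. Test fatty acid media separately, and recheck tolerance in any disease line, particularly one with a mitochondrial defect.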